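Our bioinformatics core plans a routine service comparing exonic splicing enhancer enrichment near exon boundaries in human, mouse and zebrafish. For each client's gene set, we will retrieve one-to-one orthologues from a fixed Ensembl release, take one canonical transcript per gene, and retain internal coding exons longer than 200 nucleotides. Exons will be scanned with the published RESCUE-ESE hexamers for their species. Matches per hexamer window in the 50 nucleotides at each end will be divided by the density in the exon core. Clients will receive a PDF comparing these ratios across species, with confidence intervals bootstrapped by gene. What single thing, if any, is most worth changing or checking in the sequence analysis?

The reported quantity is a ratio of end density to core density, so anything that scales both equally cancels. That covers the simple effect of one species having a longer hexamer list. Exons longer than 200 nucleotides leave a core of more than 100, and bootstrapping by gene handles dependence among exons. The length filter does select a minority of internal exons, which are typically nearer 120 nucleotides, but this limits the scope of the result without invalidating it.

Splice-site consensus bases could distort the end counts. However, they occupy only the outermost few positions, affect a small share of the 45 windows at each end, and are similar across vertebrates. Coding constraints and base composition also shape hexamer frequencies, but orthologous genes and an internal denominator absorb much of that, and the service describes enrichment without claiming to demonstrate selection.

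The identity of the hexamers does not cancel. Each species' list was inferred separately using statistical thresholds, and individual hexamers differ in how strongly they concentrate near boundaries. A list containing more evenly distributed motifs will pull the ratio towards one, even on identical sequences. Because the list changes whenever the species changes, a difference between human and zebrafish could arise from the exons, the lists or both. The lists overlap, which may keep the effect small, but nothing in the design measures it. The bootstrap treats them as fixed, so the same bias could appear with convincing intervals in one client report after another.

Separating the two contributions requires only rescanning sequences already retrieved. A species difference that persists whichever list is used belongs to the exons, whereas one that follows the list cannot be read as a difference in enhancer positioning.

The risk most worth addressing is therefore confounding of species with motif list. All three species should be scanned with all three lists, and the PDF should base its species comparisons on ratios obtained with the same list.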